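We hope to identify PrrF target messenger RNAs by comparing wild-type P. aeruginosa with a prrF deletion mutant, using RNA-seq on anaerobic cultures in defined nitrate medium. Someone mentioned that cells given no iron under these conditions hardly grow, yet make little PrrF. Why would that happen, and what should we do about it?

The cause has not been settled. The cells may be too sick to respond, or residual Fe(II) might keep Fur repressing. The behaviour itself does occur, in one strain at any rate, where calprotectin added to replete medium instead permits growth and raises PrrF and pvdS roughly 30-fold or more. Results elsewhere are not uniform, so establish what your wild type does. If it makes little PrrF, it will resemble the mutant and you will miss targets.

Seed triplicate anaerobic glass vials from one preculture at OD600 0.05. Compare replete medium, medium without iron, and replete medium containing 10 µM human calprotectin heterodimer. After 8 h at 37°C, measure PrrF, with feoB and phuR as supporting markers. Do not use repression of the familiar target antR as your test, because anaerobic calprotectin treatment raises its reporter activity in some strains. Calprotectin also binds other metals, so include a 5 µM heme rescue before attributing changes to iron, except for genes that heme regulates.

Sequence both genotypes under omission if it strongly induces wild-type PrrF. If calprotectin alone succeeds, sequence both under calprotectin.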